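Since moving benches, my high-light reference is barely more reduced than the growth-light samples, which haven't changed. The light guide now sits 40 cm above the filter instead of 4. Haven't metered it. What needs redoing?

Redo the high-light references taken since the move, and recalculate everything that used them. At ten times the distance, the cells could be getting as little as a hundredth of the light, so 2,000 µmol photons m⁻² s⁻¹ could now be just a few tens. That would leave the reference partly oxidized, making the active pool look too small and your samples too reduced.

Put the guide back at 4 cm and meter at the filter position. Match your original irradiance and timing or, if you have no record, start with about 2,000 µmol photons m⁻² s⁻¹ for 30 seconds. Make sure the spot covers all the cells, keep the layer thin and moist, and leave the light on through quenching.

Before repeating a whole series, take triplicate filters from one culture under growth light, restored high light and a somewhat brighter setting, along with your usual oxidized reference. If both high-light treatments agree and match your old values, you're done. If reduction is still rising, use more light. If it plateaus below the old value, check for a slower or shaded transfer to solvent at the new bench, since plastoquinol can reoxidize within seconds. Illumination with about 10 to 20 µM DBMIB, which blocks its oxidation by cytochrome b₆f, is a useful cross-check.

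Everything from before the move stands. The raw growth-light measurements, total plastoquinone and borohydride-reduced aliquots are also fine. Repeat the oxidized references only if their light came through the same guide or was also moved.

For cultures that are gone, report plastoquinol as a fraction of total plastoquinone, which needs no high-light reference. If your earlier references were consistent for the same strain and conditions, you can also estimate active-pool reduction from their mean and label it accordingly. Regrow only where a key conclusion needs a matched reference, or where a treatment may have changed the active pool's size. A 4 cm spacer kept with the clamp will make the distance easy to reproduce.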